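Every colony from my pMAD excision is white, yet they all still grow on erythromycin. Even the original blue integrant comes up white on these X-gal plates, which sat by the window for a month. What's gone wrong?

Your X-gal has almost certainly degraded in the light. The integrant should be blue, so white means nothing on these plates, and you have probably been picking colonies that still carry pMAD.

1. Pour fresh plates with 100 µg/ml X-gal from a new stock, added at about 55°C, and store them dark at 4°C.
2. Streak the integrant, the plasmid-free parent and a few candidates on these and on fresh erythromycin plates. The integrant should be blue and resistant, and the parent white and sensitive. Try the parent on your old erythromycin plates too, since growth there would mean your resistance scores were wrong.
3. Meanwhile, replate the excision culture on fresh X-gal without antibiotic, aiming for 100 to 200 colonies on each of several plates. Whites may be only a few percent, and an extra day on the bench in the dark helps expose pale blues.
4. Patch whites for erythromycin sensitivity, then test about a dozen sensitive ones with primers outside the homology arms, because excision can also restore wild type.

If everything is blue, passage two independent integrants three or four more times at 25 to 30°C, diluting 1:1,000 each time, then grow at 42°C for several hours before plating. Leave erythromycin out throughout, or you will select against the cells you want.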